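Passing an easy requirement says little about passing a harder one, so counts based on the first overstate success. Some bacterial genes contain a run of one repeated base, and are scored as active whenever its length preserves the reading frame. Yet one extra amino acid can abolish detectable enzyme activity, for unknown reasons. Only assaying the enzyme's product settles an unfamiliar length.

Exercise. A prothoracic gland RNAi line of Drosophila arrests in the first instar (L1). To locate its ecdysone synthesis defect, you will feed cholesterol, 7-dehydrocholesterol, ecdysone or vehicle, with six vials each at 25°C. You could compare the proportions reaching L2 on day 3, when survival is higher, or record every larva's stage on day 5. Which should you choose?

Solution. The first molt, like an intact reading frame, is necessary but insufficient. Extra early precursor can bring most larvae with a generally weak pathway to L2, probably because RNAi leaves some enzyme working. The earlier count could therefore wrongly implicate cholesterol supply.

Choose day 5, because beating vehicle at L2 does not locate the defect. Compare each precursor's L3 fraction with that on ecdysone, and follow the cholesterol group onward. Essentially normal development on cholesterol suggests faulty uptake or trafficking. A jump from poor to full rescue between successive compounds brackets the last limiting step. Gradual improvement suggests weakness throughout the pathway. If only ecdysone rescues fully, add 5β-ketodiol and 5β-ketotriol to help separate those last two possibilities.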